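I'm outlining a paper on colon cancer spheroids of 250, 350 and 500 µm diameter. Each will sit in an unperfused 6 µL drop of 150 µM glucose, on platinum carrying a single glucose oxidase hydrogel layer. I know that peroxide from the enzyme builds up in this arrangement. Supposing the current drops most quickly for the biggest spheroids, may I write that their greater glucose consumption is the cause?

You can call it the likely cause. Current does decline faster with bigger spheroids, and consumption is the leading explanation, although slow diffusion and cells destroying peroxide may contribute. Your electrode responds to accumulated peroxide as well as glucose, so converting its current with a flow calibration understates uptake.

For a firmer sentence, harvest parallel drops of each size at several times and assay their glucose, allowing for lost volume. That measurement matters most.

Also run spheroid-free drops, and put a coated electrode without enzyme in every drop. If these reveal considerable peroxide, multiply the background-subtracted current by the fraction of volume remaining and try fitting a·exp(−kP·t) + c·exp(−k·t). Treat the quicker rate as glucose loss, k, for the time being, with kP representing peroxide clearance. Subtract the sensor's own consumption constant from k to estimate the tissue's share, using only fits with real exponents.

If your supposed trend appears, write, "Current declined faster with larger spheroids, most likely reflecting greater glucose consumption." State outright that they consumed more only if the assay bears that out.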